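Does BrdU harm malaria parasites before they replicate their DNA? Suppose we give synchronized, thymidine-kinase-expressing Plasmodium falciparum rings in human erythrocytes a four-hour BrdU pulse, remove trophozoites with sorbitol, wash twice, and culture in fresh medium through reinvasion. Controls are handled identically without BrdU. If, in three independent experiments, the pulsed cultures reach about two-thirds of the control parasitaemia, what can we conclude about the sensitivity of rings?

Rings have not begun nuclear DNA replication, and sorbitol removes older parasites that might have incorporated BrdU during the pulse. It is therefore tempting to attribute the loss to an effect outside S phase.

That requires exposure to end at the wash. However, thymidine kinase converts BrdU into a charged nucleotide that cannot readily leave the cell. Rings make little DNA to consume it, so some could persist until replication starts, roughly a day after invasion. Incorporation then could reduce the number of viable progeny, giving the same one-third deficit with no injury to rings at all. The untreated controls cannot separate these explanations.

To check, stain pulsed, washed parasites for BrdU in DNA immediately and again as schizonts. Label appearing only later would demonstrate carryover, while its absence in a sensitive assay would favour earlier harm.

We can conclude that a pulse given to rings reduces subsequent parasitaemia by about a third, but not that BrdU harms them before they replicate their DNA.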